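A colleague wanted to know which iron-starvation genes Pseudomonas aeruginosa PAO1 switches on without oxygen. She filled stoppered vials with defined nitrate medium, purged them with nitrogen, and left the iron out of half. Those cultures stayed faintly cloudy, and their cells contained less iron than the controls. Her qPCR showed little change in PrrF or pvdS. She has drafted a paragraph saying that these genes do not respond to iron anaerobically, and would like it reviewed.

The paragraph should wait. On nitrate, leaving out iron nearly stops growth while barely inducing either transcript, so thin, iron-poor cultures are no proof of a starvation response. The cells may be too deprived to respond, although that is unproven.

She should instead add the Fe(II)-binding protein calprotectin to replete medium, which allows growth and can raise both transcripts tens of times or more. Both arms need 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, 0.1 µM each of copper and nickel, and 1 mM calcium for tight binding. One gets 10 µM calprotectin heterodimer, and the other gets equal buffer. She should inoculate purged, acid-washed glass vials at OD600 0.05 from a replete preculture and harvest after about 8 hours at 37°C.

Results differ between laboratories, so she must confirm continued growth alongside higher PrrF, feoB, and phuR. Because the protein also binds zinc, manganese, and nickel, she should follow znuA and mntH2 before crediting changes to iron.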